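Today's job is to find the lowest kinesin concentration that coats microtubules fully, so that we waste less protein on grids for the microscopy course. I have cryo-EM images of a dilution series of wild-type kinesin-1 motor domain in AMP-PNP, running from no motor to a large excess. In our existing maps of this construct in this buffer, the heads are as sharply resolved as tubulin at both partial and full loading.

Can I trust the 80 Å layer line here? It understates coverage when a mutation or nucleotide lets bound heads wobble, and then I would need real-space density and co-sedimentation. But these heads are sharp at either loading, so they bind rigidly, and only concentration varies. The ordinary readout will do. I'll sum power spectra from equal numbers of comparable segments, subtract the motor-free intensity and divide by the similarly corrected saturated value. The square root gives approximate occupancy. Then I'll choose the lowest concentration on the plateau.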